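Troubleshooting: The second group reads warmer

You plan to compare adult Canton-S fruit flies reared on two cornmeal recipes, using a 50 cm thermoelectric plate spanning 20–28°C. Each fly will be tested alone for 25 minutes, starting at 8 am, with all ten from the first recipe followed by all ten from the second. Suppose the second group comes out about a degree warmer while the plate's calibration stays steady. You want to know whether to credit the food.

That schedule cannot separate food from time of day. Canton-S flies choose warmer temperatures as the day advances, and the second group would be tested over four hours after the first. Repeat with the recipes alternating inside one fixed two-hour window, over as many days as necessary.

Shorter trials would make this much quicker. On a 30 cm gradient, single adult Canton-S give a similar average at three minutes and at 10–20. Your plate is longer and shallower, so an early reading might show only how far a fly has traveled.

To find out, read about 12 flies per recipe at 3, 10 and 20 minutes within one trial. Vary the release point and stay inside the window. Compare any changes with the one-degree effect in question.

If readings drift, wait until they level off, even beyond 20 minutes. If flies wander continually, average several readings or track them. If each fly's readings and the gap between recipes stay steady, run the repeat at three minutes per fly.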